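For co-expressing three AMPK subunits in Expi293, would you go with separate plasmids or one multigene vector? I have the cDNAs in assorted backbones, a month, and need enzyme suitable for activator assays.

I'd use separate plasmids. Three co-transfect well in Expi293, you can adjust ratios and swap isoforms, and the cloning takes about a week. A multigene vector is better for repeated large preps or a stable line.

Sequence the cDNAs and move just the coding regions into the same CMV backbone, each with a Kozak sequence and no leftover tags or upstream bases. Put Twin-Strep or FLAG on the N terminus of gamma, and leave beta's N terminus native, because its myristoylation at Gly2 affects regulation. Leftover bases can occasionally shift initiation downstream, and a shortened beta would still co-purify. Choose isoforms to suit your compounds: A-769662 and many other ADaM-site activators strongly prefer beta1, so alpha1 or alpha2 with beta1 and gamma1 is a sensible start.

In week two, transfect 30 mL cultures at 3 million cells per mL with 1 µg total DNA per mL, comparing equal ratios with half as much tagged subunit. Harvest at 48 to 72 hours, then scale the best to 250 to 500 mL in week three. Lyse cold with protease and phosphatase inhibitors, affinity purify, and run Superdex 200 in 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 1 mM TCEP. Check for all three subunits, get an intact mass if beta runs small or as a doublet, and freeze single-use aliquots. Some host subunits will co-purify, which matters if you are claiming isoform selectivity.

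Phosphorylation is what most often makes batches disagree. Alpha Thr172 phosphorylation varies with harvest stress, so treat with CaMKK2 and MgATP before gel filtration, and remove the kinase by recapturing your complex. Blot for both phospho-Thr172 and beta1 phospho-Ser108, since the latter strongly affects ADaM-site potency.

Use the last week to validate with SAMS peptide at about 200 µM ATP, with AMP and A-769662 or MK-8722 as controls. Expect severalfold activation, and avoid AMP-contaminated ATP, which shrinks that window. If yields are poor, tricistronic E. coli expression followed by CaMKK2 treatment is a reliable fallback, though it lacks myristoylation unless you co-express N-myristoyltransferase.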